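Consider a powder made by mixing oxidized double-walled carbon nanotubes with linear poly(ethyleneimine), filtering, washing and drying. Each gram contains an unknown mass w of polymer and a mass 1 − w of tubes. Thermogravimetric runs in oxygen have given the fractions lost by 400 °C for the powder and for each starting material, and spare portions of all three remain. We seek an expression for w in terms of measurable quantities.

The powder's fractional loss is L = wL_polymer + (1 − w)(L_bare + x), where x represents extra tube combustion caused by the coating. Separate controls cannot supply x. Blank correction sets it to zero, yet indirect evidence suggests that this can inflate w two- to threefold.

Nitrogen content, however, does not depend on when the tubes burn. If binding preserves each component's composition, N_powder = wN_polymer + (1 − w)N_bare. Therefore, measure all three nitrogen mass percentages by elemental analysis and solve for the only unknown:

w = (N_powder − N_bare)/(N_polymer − N_bare).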